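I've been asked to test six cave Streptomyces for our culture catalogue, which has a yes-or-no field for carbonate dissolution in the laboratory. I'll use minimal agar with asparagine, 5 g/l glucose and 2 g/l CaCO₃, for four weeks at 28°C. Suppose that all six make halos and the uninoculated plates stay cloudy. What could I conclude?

This is one easy condition, and easy conditions can conceal what hardship would reveal. Flatworms short of glia, their neural support cells, avoid light almost normally until they have been shaken at length under a lamp. For cave Streptomyces, glucose on minimal agar can hide most dissolvers, for unknown reasons, although it encourages clearing on dilute nutrient agar. That is why surveys pair sugar-free and sugared minimal plates.

To mislead me, though, suppression needs a strain with no halo, and I would have none. A sugar-free plate couldn't change any answer.

I could conclude that all six can dissolve calcium carbonate in the laboratory. I would enter yes for each, with the medium, temperature and incubation time.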